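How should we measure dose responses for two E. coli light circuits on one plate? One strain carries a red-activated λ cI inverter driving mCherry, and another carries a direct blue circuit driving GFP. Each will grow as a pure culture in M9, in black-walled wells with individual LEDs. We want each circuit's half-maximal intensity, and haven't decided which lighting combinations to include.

Stray light from adjacent wells is the usual hazard, but black walls and individual LEDs address it. Two circuits, one with an internal repressor, do raise another question, because a regulator can reach beyond its intended target. When these designs share a cell, the inverter can lower the blue output by an unknown route while cI is high and its own reporter is off, the opposite of a burden effect.

Whatever that route is, it needs the inverter to be present in the culture being measured. Your GFP strain has no inverter and shares no medium with the strain that does, so you need no two-colour grid or inverter-free control. Give each strain its own colour in a logarithmic intensity series, including darkness, and extend the red series below 1 µW/cm². Run three biological replicates, and fit background-corrected fluorescence per OD separately for each.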